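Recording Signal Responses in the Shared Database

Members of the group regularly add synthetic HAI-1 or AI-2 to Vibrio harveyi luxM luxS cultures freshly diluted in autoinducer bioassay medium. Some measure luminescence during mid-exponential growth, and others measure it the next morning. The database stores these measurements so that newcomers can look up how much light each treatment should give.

1. Label each result with every signal likely present when it was read. These cells still make CAI-1, so next-morning "HAI-1 only" wells may contain two.
2. Predict only from matching blends. Early on, unfilled receptors keep repressing luminescence, and HAI-1 yields roughly 1,000 times less light than AI-2. Borrowing overnight values can overshoot a hundredfold or more.
3. List mixtures separately, because HAI-1 can still double the response to low AI-2.
4. Verify the pattern by reading one plate at both times. Outside results are mixed, and CAI-1's contribution remains an inference.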